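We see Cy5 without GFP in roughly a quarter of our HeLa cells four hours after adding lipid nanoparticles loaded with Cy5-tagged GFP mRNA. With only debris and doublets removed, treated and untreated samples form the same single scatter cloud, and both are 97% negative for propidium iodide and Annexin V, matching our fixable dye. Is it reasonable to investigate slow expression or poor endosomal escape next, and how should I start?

Yes, go ahead. Uptake without expression misleads when nanoparticles create damaged cells with low forward scatter that slip past a fixable dye. Your scatter is unchanged, and propidium iodide and Annexin V agree with the dye, so your ordinary live gate is sound.

Report that quarter as viable cells with particles but no detectable reporter. Sample again at 8 and 24 hours, keeping your stains and recording cell counts. Rising GFP positivity without cell loss supports delay. If cells stay dark, an endosomal escape assay is a sensible next step.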